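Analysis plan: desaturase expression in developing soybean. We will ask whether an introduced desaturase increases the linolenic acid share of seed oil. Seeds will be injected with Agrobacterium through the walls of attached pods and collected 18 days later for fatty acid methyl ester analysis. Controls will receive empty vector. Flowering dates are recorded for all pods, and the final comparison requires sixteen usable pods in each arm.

Injection age will be fixed first, using survival to collection. Simply choosing the youngest seeds risks an empty dataset. In castor, treatment at 20–30 days after pollination causes almost complete abortion within three weeks. Even at the preferred 40 days, during maximal oil synthesis, half or more are lost despite low bacterial density and a relief hole. Whether soybean behaves similarly is uncertain.

A pilot will therefore cover early, middle and late seed filling. Survival and expression will be scored on day 18, and interim counts will not determine the choice. We will select the earliest stage providing enough expressing survivors, and revise delivery if none does.

Each arm will then receive 16/(s × e) pods, rounded up, where s is the surviving proportion and e is the proportion of survivors with expression.

The primary analysis will compare linolenic acid in expressing samples with controls injected at the same stage. Oil predating treatment is expected to shrink the difference. Abortion will be reported by arm, and any imbalance will be flagged as a possible source of bias.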